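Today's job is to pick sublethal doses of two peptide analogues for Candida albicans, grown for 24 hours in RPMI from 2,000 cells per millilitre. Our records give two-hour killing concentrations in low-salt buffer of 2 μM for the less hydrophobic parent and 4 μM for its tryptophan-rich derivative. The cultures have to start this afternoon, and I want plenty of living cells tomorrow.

I should try the derivative at 1 to 2 μM, below its buffer killing concentration, and the parent at 16 to 30 μM. The hydrophobic derivative probably tolerates salt, and sparse cells with long exposure can cancel its small loss of activity. A blanket tenfold increase could stop its cultures growing. The parent probably loses much more activity, so it gets 8 to 15 times its buffer value. These guesses rest on little evidence, so I will run dilutions alongside and keep doses giving substantial but reduced growth with mostly intact membranes.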